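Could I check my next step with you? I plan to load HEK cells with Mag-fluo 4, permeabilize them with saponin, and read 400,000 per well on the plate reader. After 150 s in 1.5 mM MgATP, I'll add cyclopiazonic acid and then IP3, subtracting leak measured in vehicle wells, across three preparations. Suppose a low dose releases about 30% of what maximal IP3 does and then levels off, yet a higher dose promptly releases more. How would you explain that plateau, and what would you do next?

Let's follow the calcium. ATP drives it into the ER, where Mag-fluo 4 reports it. After cyclopiazonic acid, it leaves through leak or IP3 receptors and is diluted into the medium. Could it return and create a balance? That would need surviving pumps to match the evoked efflux, which is unlikely with a fully effective inhibitor dose. Without return, even a small, constant receptor opening would eventually drain the whole sensitive pool. Yet about 70% stays behind, and the higher dose shows that more is releasable and that the dye can still report it.

Could the stimulus have disappeared? Permeabilization greatly dilutes the enzymes that degrade IP3, and they would have to clear most of it from the well during the brief release phase. That is unlikely to explain a prompt plateau.

Next we ask where the remaining calcium sits. A well average could hide 30% of cells emptying completely while the rest do nothing. However, all the cells see the same IP3 and medium, so we would need very sharp, widely separated thresholds within one cell line. Ordinary differences in receptor number would mainly change how fast cells empty. Partial release is also an established behaviour of single cells, so averaging is unlikely to be the main cause.

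We would read this as quantal, or incremental, release: the response to a low dose ends while the stores remain responsive to more. The plateau alone does not tell us whether the activated receptors shut down or the most sensitive compartments emptied. Next, we would give the low dose to unloaded stores for as long as the plateau takes to form, keep it present during ATP loading, and then add cyclopiazonic acid. Compartments with persistently open receptors should underfill or drain faster than vehicle controls. Normal filling and leak, with a preserved response to higher IP3, would favour receptor inactivation.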